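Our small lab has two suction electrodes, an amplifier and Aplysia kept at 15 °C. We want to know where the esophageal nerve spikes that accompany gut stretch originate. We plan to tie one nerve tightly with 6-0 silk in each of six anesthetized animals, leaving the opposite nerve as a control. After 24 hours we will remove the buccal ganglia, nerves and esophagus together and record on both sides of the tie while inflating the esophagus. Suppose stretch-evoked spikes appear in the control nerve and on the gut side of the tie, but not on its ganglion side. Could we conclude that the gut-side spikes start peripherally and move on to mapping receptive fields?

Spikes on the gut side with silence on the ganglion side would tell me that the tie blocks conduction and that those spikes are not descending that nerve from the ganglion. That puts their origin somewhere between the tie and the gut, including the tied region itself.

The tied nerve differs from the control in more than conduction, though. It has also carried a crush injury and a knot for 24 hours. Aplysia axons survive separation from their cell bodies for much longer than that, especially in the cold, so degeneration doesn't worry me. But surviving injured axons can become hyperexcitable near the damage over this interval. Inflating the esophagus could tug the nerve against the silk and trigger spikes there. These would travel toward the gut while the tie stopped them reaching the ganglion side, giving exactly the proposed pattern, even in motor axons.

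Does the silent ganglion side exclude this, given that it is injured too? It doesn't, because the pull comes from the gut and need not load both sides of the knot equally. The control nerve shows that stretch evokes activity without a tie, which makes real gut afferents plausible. Could it respond without them? Some of its spikes might be central output, but these ganglia are isolated with the esophagus, and the nerves are how they would learn that it had been inflated. Even a reflex implies sensory traffic from the gut. I should expect the same traffic in the partner nerve, whose axons survive and remain connected to the gut wall. It would run as far as the silk and stop, just as described. Firing at the knot is an extra supposition that explains nothing left over.

What I am being asked to conclude is that these spikes begin in the periphery, and the two electrodes already establish that they arise beyond the block. The tie stops conduction immediately, so waiting longer than 24 hours would add nothing. Exactly where the responsive endings sit is the question that mapping will answer, using gentle touches to small patches of wall while the nerve lies slack.

I would accept the peripheral origin of the gut-side spikes and go on to map their receptive fields as planned.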